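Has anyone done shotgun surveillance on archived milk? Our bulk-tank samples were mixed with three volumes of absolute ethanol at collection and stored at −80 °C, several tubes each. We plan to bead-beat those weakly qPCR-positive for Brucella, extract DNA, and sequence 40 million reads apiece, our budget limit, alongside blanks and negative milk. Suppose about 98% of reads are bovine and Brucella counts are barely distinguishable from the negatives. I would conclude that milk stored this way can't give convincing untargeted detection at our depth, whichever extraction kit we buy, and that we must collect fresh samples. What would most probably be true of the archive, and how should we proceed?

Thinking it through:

I'll first estimate what there is to find. Milk with 200,000 somatic cells per mL holds about a microgram of bovine DNA per mL. A weak positive might hold 100 Brucella genomes, about 0.35 picograms. That gives roughly a dozen reads in 40 million, so the poor result is expected even with perfect preservation. Fresh milk extracted the same way would do no better.

Degradation seems unlikely in 75% ethanol at −80 °C. What matters is whether host DNA can still be removed. At 98% bovine, enrichment tops out at fiftyfold, but even twentyfold would turn a dozen reads into a few hundred, potentially convincing if spread across the genome.

The obvious objection is that depletion kits lyse host cells and digest exposed DNA, while ethanol has already damaged bacterial membranes. Yet a nuclease is a protein of tens of kilodaltons, around a hundred times the mass of a viability dye, and ethanol leaves the cell wall standing. Fixed bacteria often need lysozyme before enzymes that large can enter, whereas fixed animal cells admit them readily. Dead Brucella could therefore still shield its DNA. Its thin Gram-negative wall makes me unsure how much, but I can't assume depletion fails, and bead-beating everything never tests it.

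I think the archive is more likely than not still usable, although the weakest positives may remain out of reach. Before recollecting, I'd pellet spare tubes from a few positives and negative milk, wash out the ethanol, and compare direct extraction with host lysis and nuclease treatment before bead-beating. I'd measure both bovine and Brucella copies by qPCR, in replicate because counts are low. If bovine DNA falls around a hundredfold while most Brucella remains, I'd sequence the archive that way at the planned depth.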